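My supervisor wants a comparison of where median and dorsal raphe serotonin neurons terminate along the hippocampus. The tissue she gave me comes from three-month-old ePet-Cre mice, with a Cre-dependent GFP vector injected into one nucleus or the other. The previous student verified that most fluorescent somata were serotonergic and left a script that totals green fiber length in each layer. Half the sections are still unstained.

I should co-stain every candidate layer for GFP, serotonin transporter and serotonin, and compare only the fields whose GFP axons prove serotonergic. The script would accept anything green, yet these vectors also express at some level without Cre. Non-serotonergic fibers can make up around 1–10% of ascending label, varying between mice. If they gather in one layer, I could mistake them for a difference between the two serotonin pathways. Verified somata cannot settle the identity of a distant fiber.

First I will titrate the antibodies until fine serotonin axons are clear. Next come confocal stacks with the 63×/1.4 lens and the pinhole at one Airy unit. Stepping through each stack, I will accept a fiber only where either marker stays with it over successive planes. The remainder get reported separately as unconfirmed, after I check staining in non-green serotonin axons equally deep in the tissue.

Finally, I will divide accepted length by all GFP length, per layer and mouse. My rough range derives largely from lox-stop-lox vectors, so this ratio will tell me how our own batch behaves.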